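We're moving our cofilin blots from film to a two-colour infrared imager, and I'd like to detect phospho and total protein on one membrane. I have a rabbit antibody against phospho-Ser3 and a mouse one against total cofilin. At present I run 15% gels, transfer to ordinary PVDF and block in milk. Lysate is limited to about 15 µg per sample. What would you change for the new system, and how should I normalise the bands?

Switch to low-fluorescence PVDF, preferably 0.2 µm for this 19 kDa protein, because ordinary PVDF gives high background. Replace milk with a TBS-based fluorescence blocker, adding Tween only after blocking. Keep your 15% gels and 15 µg loading, but run off the blue dye, which fluoresces.

Incubate both primaries together overnight at 4°C, starting at 1:1,000. Use cross-adsorbed secondaries at about 1:15,000, with anti-rabbit at 800 nm for the weaker phospho signal and anti-mouse at 680 nm.

Divide background-subtracted phospho by total cofilin in each lane, then express that relative to the control on the same blot. A total protein stain before blocking shows whether cofilin itself changes.

Using spare lysate, check linearity once and compare each primary alone with the mixture. If they compete, use duplicate blots.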